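Dear colleague,

After hot piperidine treatment, a DNA footprinting ladder can have too many rungs. The preceding reactions are meant to mark guanine and adenine for cutting, but strands containing aminoallyl-dU, a thymine replacement, break there too. The mechanism is unknown, and the extra rungs are easily misnamed. A reagent's reputation for selectivity holds only for the structures on which it was earned.

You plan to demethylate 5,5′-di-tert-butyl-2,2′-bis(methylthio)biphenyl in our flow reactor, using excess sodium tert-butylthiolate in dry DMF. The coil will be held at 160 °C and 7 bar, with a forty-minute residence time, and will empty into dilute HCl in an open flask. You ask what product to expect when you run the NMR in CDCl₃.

You too are applying vigorous chemistry to a special structure, where an additional reaction could be read as the usual one. Your paired sulfurs are the odd base, and your spectrum is the ladder. Seeing neither SMe nor SH, you would naturally write down the disulfide, perhaps one sulfur too many.

DNA cannot tell us this, but in a flask these conditions can convert a related biaryl mostly to the dibenzothiophene, expelling sulfur. I suspect the same in your coil, although neither your substituents nor flow operation has an established outcome.

Look first at the narrow doublet from the protons ortho to the biaryl bond. A move to around δ 8 or beyond suggests closure. Then count sulfurs by soft-ionization accurate mass before considering oxidation state. The starting mass should fall by 62.019 for the dibenzothiophene, 30.047 for the disulfide, or 28.031 for the dithiol.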